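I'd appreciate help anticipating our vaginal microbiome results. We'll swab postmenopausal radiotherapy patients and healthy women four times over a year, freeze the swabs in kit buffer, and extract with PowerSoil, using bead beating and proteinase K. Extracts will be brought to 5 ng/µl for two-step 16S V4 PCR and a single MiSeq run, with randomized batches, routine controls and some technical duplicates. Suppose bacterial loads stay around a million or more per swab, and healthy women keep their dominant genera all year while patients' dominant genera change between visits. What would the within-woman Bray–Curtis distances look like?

Within-woman distances should be low in the healthy group and clearly higher in the patients. As rough estimates from genus-level relative abundances, expect about 0.1–0.3 between a healthy woman's visits and about 0.6–0.9 between patient visits that span a change in dominance.

Bray–Curtis on proportions is one minus the abundance two samples share, so the dominant organisms largely set it. A woman who goes from 90% to 80% Lactobacillus, with similar minor taxa, scores around 0.1. One who goes from 80% Lactobacillus to 5%, replaced by Prevotella and other anaerobes, scores at least 0.75. Healthy women with stable but diverse communities will sit somewhat higher than those dominated by one genus, and patients will have some low values for intervals without a switch.

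Reagent and handling DNA can create apparent turnover when swabs contain very few bacteria, but your loads are well above that range. Background of roughly hundreds to thousands of 16S copies, set against a million or more bacteria, should contribute around 1% of reads or less. That could move a distance by only about 0.01 and could not replace a dominant genus. Randomized batches also spread it across both groups.

Technical duplicates should sit near the bottom of the scale, often below 0.1. Plot each woman's mean distance between consecutive visits, and the patients should stand out, reflecting real instability in their vaginal communities.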